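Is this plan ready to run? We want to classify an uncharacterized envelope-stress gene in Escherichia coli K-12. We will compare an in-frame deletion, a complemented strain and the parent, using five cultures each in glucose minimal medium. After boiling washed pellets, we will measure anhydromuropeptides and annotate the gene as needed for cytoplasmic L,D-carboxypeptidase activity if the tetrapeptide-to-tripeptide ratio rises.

Best answer: Most people would ask about effects on neighbouring genes, which your in-frame deletion and complementation already address.

My concern is that you are judging one step by a ratio that is partly set before the material reaches it. When the feedstock changes, the output changes too, even if that step works perfectly.

Your feedstock is the sacculus. Periplasmic L,D-transpeptidases put tripeptide stems into it, and turnover releases them already shortened. Reducing that activity could raise your ratio with cytoplasmic trimming intact, giving you a false annotation that replicates and complements beautifully. Boiling also pools periplasm with cytoplasm. The mimicry is established in Acinetobacter baumannii, which has one such transpeptidase. E. coli has several, so here it is a suspicion to check.

I would add three things before starting. Put UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide on the LC-MS target list, since failed trimming should let Mpl build up the former. Reserve part of each culture for muramidase digestion of sacculi, looking for lost 3-3 links and tripeptide stems. Finally, construct ampG deletions in parent and mutant, and compare their cells and supernatants. The anhydro-tetrapeptide difference should disappear if it requires import. If you can run only the original plan, report an altered balance of turnover products and leave reaction and compartment open.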